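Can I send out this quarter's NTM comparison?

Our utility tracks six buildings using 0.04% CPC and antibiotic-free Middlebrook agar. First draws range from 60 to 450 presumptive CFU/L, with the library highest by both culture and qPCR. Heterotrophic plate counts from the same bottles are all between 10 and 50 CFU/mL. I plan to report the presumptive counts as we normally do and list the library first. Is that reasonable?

Yes, send the counts as planned, labeled presumptive, with the library at the top. This culture method becomes misleading when water, typically after long stagnation, holds so many other bacteria that CPC survivors dominate the agar. NTM can then be a small minority of colonies however high the qPCR reads. The warning is a heterotrophic count in the thousands per milliliter, and none of your bottles exceeds 50. With so little background, most colonies are usually NTM, and correcting for their identity would probably change little.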